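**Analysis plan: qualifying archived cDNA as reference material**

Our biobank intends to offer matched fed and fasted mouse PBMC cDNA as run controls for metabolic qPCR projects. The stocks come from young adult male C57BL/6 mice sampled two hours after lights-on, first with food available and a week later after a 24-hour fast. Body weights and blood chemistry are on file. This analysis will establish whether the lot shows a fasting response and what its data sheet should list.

**Endpoints.** Qualification will rest on reduced Srebf1, Insig1 and Scd1, reflecting SREBP-1 pathway repression when insulin is low. We will not require PPARα target induction. Although it identifies fasting in human PBMCs, mice at 24 hours are expected to have lower Plin2 and no clear gain in Cpt1a or Slc25a20.

**Preliminary check.** Support for this panel is limited and varies by laboratory. We will therefore assay several spare aliquots to check direction, magnitude and adequate fed signal.

**Calculation.** ΔCt will equal target Ct minus mean reference Ct, and ΔΔCt will equal fasted minus fed ΔCt. We will assess 2^(−ΔΔCt) across the lot, since animals starting low tend to decline less.

**Decision.** The lot will qualify if all three fold changes are below one and the records show decreased glucose and insulin, approximately 1 mM β-hydroxybutyrate and about 13% weight loss. Unchanged Cpt1a or reduced Plin2 will not disqualify it. A flat primary panel despite confirmed fasting will prompt review of baseline food intake, assay sensitivity and cell proportions.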